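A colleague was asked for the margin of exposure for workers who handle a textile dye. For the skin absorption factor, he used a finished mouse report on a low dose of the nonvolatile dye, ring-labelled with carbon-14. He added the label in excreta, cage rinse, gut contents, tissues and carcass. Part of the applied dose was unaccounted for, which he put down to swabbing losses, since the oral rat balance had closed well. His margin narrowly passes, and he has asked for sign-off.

Most people would do as he did and multiply worker exposure by the summed fraction. But that sum omits breath, and exhaled CO₂ comes from absorbed dose. Mice can produce it from a nonvolatile, ring-labelled compound even when rats hardly do. At low dermal doses it can be roughly a quarter of absorbed label, which would make his margin about a third too large.

He should proceed as follows.

1. Report the present absorption as a lower bound and the margin as an upper bound. A narrow pass is inconclusive.
2. Leave the number unadjusted. Neither rat nor oral mouse data cap the loss, and the missing label need not all be CO₂. The rough size above rests on variable evidence from one compound.
3. Request a full-length mouse dermal run that includes the lowest relevant dose. House animals singly in sealed, flow-through glass chambers that separate urine and feces, with the site protected from grooming.
4. Route the exhaust through two isopropanol traps followed by two 1 N sodium hydroxide traps, all on ice. Change them at 4, 8, 12 and 24 hours, then daily. Count each, and shorten the intervals if a second trap shows breakthrough.
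5. Add urine, cage rinse, feces, gut contents, tissues, carcass, CO₂ and exhaled volatiles, then divide by applied label. Show washed site skin separately as potentially absorbable.
6. Look for 90–110% recovery, and compare any gap with the absorbed fraction, since washed-off dose can dominate the total.
7. Check evaporation with a dosed, animal-free chamber, confirm CO₂ by barium carbonate precipitation, and compare trapped label with the radiochemical impurity level.
8. Recalculate the margin as systemic no-effect dose ÷ (skin exposure × absorbed fraction), with both doses in mg/kg/day.

Sign-off should wait for that figure.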